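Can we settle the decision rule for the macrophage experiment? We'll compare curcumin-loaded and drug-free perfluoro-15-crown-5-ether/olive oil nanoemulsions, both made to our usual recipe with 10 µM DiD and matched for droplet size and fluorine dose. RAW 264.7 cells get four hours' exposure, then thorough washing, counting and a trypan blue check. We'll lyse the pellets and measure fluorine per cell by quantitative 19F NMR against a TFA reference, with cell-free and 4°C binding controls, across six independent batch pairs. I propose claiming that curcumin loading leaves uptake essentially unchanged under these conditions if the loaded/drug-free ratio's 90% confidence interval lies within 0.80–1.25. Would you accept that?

The 19F integral, scaled to TFA and divided by the cell count, gives the amount of crown ether associated with an average cell after washing. Reading that as droplet uptake requires that signal track fluorine equally in both arms, that fluorine track droplets, and that those droplets be inside comparable cells.

Curcumin absorbs light and fluoresces, so sharing a droplet with DiD could complicate an optical comparison. Nothing here is measured optically, however, and DiD is present equally in both formulations. Curcumin contains no fluorine, and the crown ether gives a single resonance well separated from TFA. With the full relaxation that quantitative acquisition entails, loading has no plausible route to changing the signal per fluorine atom. The ether is also metabolically inert and practically insoluble in water, so it reaches cells as droplets, and matching size and fluorine dose makes the exposures comparable.

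Location is the step that NMR cannot establish alone. Dense perfluorocarbon droplets could sediment with the cells or cling to their surfaces, adding a common background that would pull the ratio toward one. That matters particularly for an equivalence claim, but thorough washing limits it, the cell-free control measures carryover, and the 4°C control estimates surface binding. Curcumin toxicity could also distort the comparison, but counting corrects for lost cells and trypan blue reveals damaged membranes. Any subtler effect of curcumin on endocytosis is part of the quantity being tested.

The remaining step leads from the ratio to the words "essentially unchanged." Requiring a 90% interval to fall within 0.80–1.25 amounts to two one-sided tests at the 5% level, with the six batch pairs supplying six independent log ratios. Variable batches would widen the interval and make the claim harder to earn, so noise cannot easily pass for equivalence. An interval that straddles a boundary would simply leave equivalence unestablished. The margin is reasonable, fixed beforehand, and attached to a claim confined to these conditions.

The rule can be accepted as proposed.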